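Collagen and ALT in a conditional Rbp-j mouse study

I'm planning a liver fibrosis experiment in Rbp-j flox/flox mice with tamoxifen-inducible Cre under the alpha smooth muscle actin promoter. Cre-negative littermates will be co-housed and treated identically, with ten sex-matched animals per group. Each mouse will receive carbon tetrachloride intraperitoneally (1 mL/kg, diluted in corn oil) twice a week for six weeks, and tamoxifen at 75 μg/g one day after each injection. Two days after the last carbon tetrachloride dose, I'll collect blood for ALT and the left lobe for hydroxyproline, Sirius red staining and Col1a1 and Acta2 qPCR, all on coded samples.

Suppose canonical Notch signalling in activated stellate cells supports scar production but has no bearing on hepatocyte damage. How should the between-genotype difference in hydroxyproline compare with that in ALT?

Hydroxyproline reflects six weeks of collagen accumulation, whereas ALT mainly reflects hepatocyte leakage after the last dose. Separating the two requires effective deletion and equal injury.

Deletion could fail because quiescent stellate cells express little alpha smooth muscle actin. However, carbon tetrachloride induces it over roughly one to three days, overlapping each tamoxifen exposure. Twelve rounds give repeated chances for permanent, heritable deletion. Some cells will escape or make collagen before losing Rbp-j, which would shrink the effect, but erasing it would require most to escape throughout. Recombination PCR on isolated stellate cells would confirm deletion.

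Tamoxifen can itself affect liver injury and fibrosis, and corn oil can inflame the peritoneum. Both genotypes receive the same exposure, so these should shift both groups together. Cre will also act in vascular smooth muscle, but changing ALT that way would require substantially altered hepatic perfusion or toxicant delivery, which is unlikely here.

Hydroxyproline should therefore be lower in Cre-positive mice, while ALT should be similarly elevated in both genotypes. Hydroxyproline will probably remain above healthy levels, and reduced Sirius red area and Col1a1 expression should accompany its fall.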